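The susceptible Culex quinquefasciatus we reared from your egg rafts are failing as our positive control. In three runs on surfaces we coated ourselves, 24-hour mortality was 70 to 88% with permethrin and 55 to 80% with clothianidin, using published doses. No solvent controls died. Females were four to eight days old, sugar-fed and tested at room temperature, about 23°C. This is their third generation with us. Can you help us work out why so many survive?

With two unrelated insecticides failing, I'd suspect the assay before the strain.

1. Coating is likeliest. Use fresh stocks in 250 ml glass bottles, rolling 1 ml of acetone solution until dry. Clothianidin needs MERO, typically 800 to 1,500 ppm, to prevent crystallisation. Include it in controls. If kill stays low, try 2,000 ppm, checking that your Culex tolerate it alone.
2. The doses may not transfer. Check that they were established for Culex on your surface, as Anopheles doses can be too low. Clothianidin, unlike permethrin, can be over ten times weaker on tiles. If you used tiles, compare with bottles, or settle the MERO level and recalibrate the dose.
3. Cool conditions can slow clothianidin's action. Test at 27°C with females aged three to five days.

Run 100 females on bought-in permethrin papers at the Culex dose and exposure time, beside your surfaces. At least 98% mortality on papers alone implicates your surfaces. If both fail, colony contamination becomes plausible, so ask us for fresh rafts to compare and restart from.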